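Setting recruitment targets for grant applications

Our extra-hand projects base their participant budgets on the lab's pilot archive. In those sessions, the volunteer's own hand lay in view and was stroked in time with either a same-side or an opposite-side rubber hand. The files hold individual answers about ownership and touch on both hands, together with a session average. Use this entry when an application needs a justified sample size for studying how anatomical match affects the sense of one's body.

1. Rebuild the outcome from ownership answers only, including a side-neutral item. An opposite-side hand tends to reduce ownership while leaving dual touch nearly intact. The session average therefore understates the effect and can double or triple the budget, or make the project look hopeless.
2. Take each volunteer's same-side minus opposite-side score and calculate dz = mean difference/SD of differences, since the eventual test is paired.
3. Estimate n ≈ 7.85/dz² + 2 for 80% power at a two-sided 5% level. Expect a few dozen people at most, and add a margin because pilot estimates are noisy.
4. Name ownership as the primary outcome in the application. Pooling it with touch later could forfeit about half the power you paid for.
5. Budget for roughly 50 people if threat-evoked skin conductance must also show the effect, because it separates the sides less clearly.
6. Examine the archived touch differences separately, since their stability rests on little evidence. Any promise to show unchanged touch needs its own powered equivalence test.
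7. Use fresh pilots for hidden-hand projects, where these expectations do not apply.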